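Three days in a concentrated calcium phosphate bath can leave etched enamel crusted with disordered mineral, whether or not it carries a peptide that guides crystal growth. Spontaneous precipitation probably swamps the guidance. Slower deposition from artificial saliva lets the coating show its worth.

Lysine hydrochloride offers a second case. Added to halt glutaraldehyde cross-linking, it forms coloured product more slowly in great excess than at a middling dose, probably because it brings salt along. Both cases have an optimum that a generous recipe overshoots.

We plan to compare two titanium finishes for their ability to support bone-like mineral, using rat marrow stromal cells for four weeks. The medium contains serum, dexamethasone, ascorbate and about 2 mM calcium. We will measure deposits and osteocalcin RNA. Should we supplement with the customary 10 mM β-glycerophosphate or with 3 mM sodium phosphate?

One option supplies far more reactant, and a surplus can favour competing processes over the one being studied.

| Case | Input | Wanted | Risk of excess |
|---|---|---|---|
| Enamel | Dissolved mineral | Aligned crystals | Disordered crust |
| Quenching | Lysine salt | Fast reaction | Slowdown |
| Titanium | Phosphate | Bone-like mineral | Precipitate |

Precipitate could make a poor finish look as good as its rival. There is also a complication that the other cases lack. In human marrow cultures, release from β-glycerophosphate varies with donor, culture age and feeding, and free phosphate shifts osteocalcin. Merely lowering the dose leaves some of those swings.

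Start with 3 mM sodium phosphate at pH 7.4. Human-cell findings are mixed, and rat cells on metal need their own titration, so pilot both supplements and assay phosphate in spent medium. Wash discs in Tris-buffered saline, extract in 1 M hydrochloric acid, and measure calcium and phosphate colorimetrically. Choose a dose giving a molar ratio near 1.63, since much lower values suggest precipitation that infrared may not reveal.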